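When does finding nothing mean that nothing will happen? Brain slices from normal mice lose neurons about twenty weeks after prion infection. Stop on a schedule adapted from faster slices that overproduce prion protein, and you see no damage for a drug to prevent.

Or take marrow progenitors grown into dendritic immune cells. One type delivers within a week. Another looks useless then, but peaks after the second week, probably because it has several stages to pass through. Both verdicts come from somebody else's calendar.

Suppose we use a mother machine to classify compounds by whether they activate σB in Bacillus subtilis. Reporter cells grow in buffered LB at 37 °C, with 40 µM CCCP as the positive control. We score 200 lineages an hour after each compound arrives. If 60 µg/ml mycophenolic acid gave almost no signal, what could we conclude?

Notice that the deadline suits the control, so anything slower will look negative. CCCP stands where the overproducing slices and the early progenitors stood, and we would wrongly file mycophenolic acid as inactive.

We could conclude only that it gives little signal in an hour. CCCP's transient response is half-maximal in about 20 minutes. Mycophenolic acid takes about 190, probably because it acts indirectly, through guanine nucleotide depletion. Unlike the marrow cultures, it offers a plateau instead of a peak, so you can err late. Image every 10 minutes for at least 10 hours, and classify it from four to six frames where the mean trace is flat, probably 6–8 hours in.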